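A microscopist would naturally assume that a mutant lamin sitting at the nuclear rim has assembled into the meshwork there. Yet many lamins also carry a lipid anchor, which can hold a poorly assembling protein in the right place and make the mutation seem harmless.

An electrophysiologist might similarly credit dopamine neurons with all the dopamine receptor current left after their release machinery is disrupted. But the electrode also excites norepinephrine axons, which activate the same receptors. In each case, a second contributor sustains the signal, and the damaged one seems to matter less than it does.

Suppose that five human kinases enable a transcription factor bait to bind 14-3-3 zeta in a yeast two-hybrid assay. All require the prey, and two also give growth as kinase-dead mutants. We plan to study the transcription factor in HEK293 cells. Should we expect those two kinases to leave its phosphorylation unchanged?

Growth, like rim fluorescence or receptor current, pools its sources. Catalysis corresponds to lamin assembly, and the probable anchor is the kinase itself, bridging the bait to a prey that binds many kinases. If that contact suffices for growth, losing catalysis changes nothing visible, and a real bait kinase looks like a mere connector. Either result is therefore possible in human cells.

Unlike the lipid anchor, this contact has no known switch, so keep both hits as undetermined and measure what activity adds. Co-express the bait with active kinase, dead kinase or empty vector at comparable levels. Measure phosphoprotein stain per unit of immunoprecipitated bait, and binding to immobilized 14-3-3 relative to input. Test all five, and advance those whose active form lifts both measures above both controls by more than replicate variation.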